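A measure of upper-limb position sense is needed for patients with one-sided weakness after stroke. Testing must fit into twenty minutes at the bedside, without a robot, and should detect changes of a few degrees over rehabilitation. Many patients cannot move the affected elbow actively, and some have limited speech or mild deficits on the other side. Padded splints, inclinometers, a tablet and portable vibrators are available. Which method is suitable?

I would position the hidden, affected elbow passively and have the patient show its angle on a large pointer or an adjustable forearm picture on the tablet. This needs neither speech nor movement of the weak arm. Matching with the other arm would mix in that side's deficits, and vibration illusions are too variable for tracking recovery.

- Support the arm in a padded splint with an inclinometer attached, and handle only the splint to limit touch cues.
- Give three practice trials with the arm visible, which checks comprehension and pointing. Put the display on the unaffected side in case of neglect.
- Present five angles within the comfortable range, four times each in shuffled order. Move slowly to avoid a spastic catch, varying the travel time.
- Score mean absolute error, along with signed error and variability, keeping posture, angles and approach directions the same across visits.

This takes about fifteen minutes. If patients cannot set the pointer, move it yourself until they signal. If that is too demanding, fall back on gestured up or down judgements, which are coarser.

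A few degrees is realistic for group changes but may be within an individual's measurement noise. Retest about twenty patients a day or two apart, and count individual changes as real only beyond about twice the standard deviation of those differences.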